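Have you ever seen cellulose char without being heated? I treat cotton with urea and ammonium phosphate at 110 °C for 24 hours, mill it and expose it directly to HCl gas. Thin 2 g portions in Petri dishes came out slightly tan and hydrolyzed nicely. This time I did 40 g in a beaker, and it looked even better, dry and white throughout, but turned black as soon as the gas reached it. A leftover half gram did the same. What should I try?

Unwashed cellulose from an incomplete urea/phosphate cure can blacken almost instantly in HCl gas at room temperature, and that's my best bet here. Leftover urea or its breakdown products seem responsible, though the mechanism is unclear.

Urea breaks down slowly at 110 °C. Thin layers dry quickly and let ammonia escape, but 40 g in a beaker may have spent much of the bake just drying. The whiteness was probably a sign of undercuring, while a slight tan is normal. Your half gram blackening too points to the material itself, rather than bed size during gassing.

I'd try the following:

1. Finish curing any unexposed material, saving a little for step 2. Scale up by area, using trays filled to the same depth as your Petri dishes in a vented oven. Turn and weigh it periodically until the slow mass loss that follows drying levels off. Allow two to three days, possibly less for thin layers, and stop there, since overbaking browns it. Drying first and trying 150 °C for 30 to 60 minutes is faster, but harsher and may still leave urea.
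2. Wash some of the saved portion in warm deionised water until the conductivity is low and steady. Dry it at 50 to 60 °C and gas 0.2 g beside a separate pinch of unwashed powder. If only the unwashed one blackens, soluble residue is responsible. If none is left, use a fresh beaker bake.
3. Include plain cotton and, if available, an old tan sample. Should those blacken too, check the gas delivery and look for contamination in the vessel.
4. Fully cured material can be gassed unwashed. After shorter cures, wash first and check the charge by conductometric titration. An undercured batch may stay pale after washing yet carry little phosphate, so do any extra baking before you wash the reagents out.
5. Admit HCl slowly onto a shallow layer, and test a pinch of each batch first. If washed material still darkens, check that it isn't damp, then fall back on the gentler vapour over concentrated HCl.

The black batch can't be rescued. Let it cool and outgas in the hood before adding it to plenty of water, as it will hold a lot of acid.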